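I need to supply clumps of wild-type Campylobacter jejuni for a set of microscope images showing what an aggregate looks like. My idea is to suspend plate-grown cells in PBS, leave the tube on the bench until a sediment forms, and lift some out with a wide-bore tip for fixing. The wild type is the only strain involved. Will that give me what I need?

Settling data reveal a partial flagellar defect only under conditions where mutant and parent settle differently. For cjridA, Mueller-Hinton broth with 0.002% Tween-20 reproducibly provides that gap at 24 hours, whereas PBS may conceal it, although that is little more than bench lore. If I were judging a mutant, I would therefore compare media and reading times. However, I have one strain and no gap to detect. I just want aggregates, and the wild type forms them in PBS. I will let the tube settle as planned and collect the sediment.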